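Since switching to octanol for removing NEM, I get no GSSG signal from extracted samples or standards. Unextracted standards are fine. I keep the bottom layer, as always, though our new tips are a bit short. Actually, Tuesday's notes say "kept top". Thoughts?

You've most likely been assaying the octanol. It is less dense than water and forms the top layer, while GSSG stays in the aqueous layer underneath. Keeping the bottom is therefore correct, but if Tuesday's "kept top" is accurate, that run had essentially no GSSG in it. Short tips could do the same on other days if they don't reach through the octanol. If you still have Tuesday's lower layers, and they were kept cold, they may be usable.

To check, add a drop of your saved extract to some water. Aqueous extract will mix in, whereas octanol will float as an oily lens. Then extract one high standard, spin for two minutes to sharpen the interface, and remove the top layer completely before sampling the bottom with a fresh gel-loading tip. Expel a little air as you enter the liquid to keep any remaining film out of the tip, and leave the last bit behind. Writing "keep aqueous, bottom" on the protocol should prevent a repeat.

If the correct layer still gives nothing, the reductase is probably being inhibited by leftover NEM or acid. You can separate these on one plate by extracting two blanks, one with NEM and one without, and spiking both with GSSG afterward. Compare them with the same spike in plain buffer. If only the NEM blank is slow, you need more extractions or a larger solvent volume. Three two-minute extractions with five volumes each should be enough. If both are slow, check the pH after neutralizing and test the acid alone. A second spin and clean transfer will clear any octanol droplets, which are too involatile to blow off.

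I'd stay with octanol, since it barely dissolves in water and has little effect on the reductase. Three washes with several volumes of dichloromethane also remove NEM well, with the aqueous layer then on top, but can roughly halve the rate when extract makes up much of the reaction. Confirm that a processed standard curve works before committing more samples.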